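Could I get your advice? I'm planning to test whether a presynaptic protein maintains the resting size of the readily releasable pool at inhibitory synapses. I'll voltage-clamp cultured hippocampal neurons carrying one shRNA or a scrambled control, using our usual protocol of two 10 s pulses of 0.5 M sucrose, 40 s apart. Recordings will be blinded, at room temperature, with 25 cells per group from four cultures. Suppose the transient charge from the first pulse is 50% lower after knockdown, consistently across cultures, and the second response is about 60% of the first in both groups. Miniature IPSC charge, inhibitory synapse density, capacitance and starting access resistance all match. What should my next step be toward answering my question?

Your question concerns the resting pool, so the first sucrose response is the measurement that matters, and a halving across four cultures under blinding is substantial. What needs weighing is whether something other than fewer releasable vesicles could produce it.

A smaller postsynaptic response per vesicle is unlikely because miniature IPSC charge matches. Matching synapse density and capacitance argue against fewer inputs or smaller cells. Voltage error can compress large sucrose currents, but with similar access resistance it should compress the larger control response more, understating your effect. Receptor desensitization should tend the same way. I'm assuming your usual protocol isolates GABA currents and subtracts the steady component consistently.

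The second response reaching only 60% could look troubling, but incomplete recovery after 40 seconds at room temperature is plausible, and it cannot affect a pulse delivered earlier. Equal fractional recovery suggests that refilling is not grossly different, although one interval says little about kinetics. A longer interval or a full recovery curve would address a different question from yours.

That leaves a reasonable case that cells carrying this hairpin have a smaller sucrose-releasable pool per synapse. What it doesn't establish is that losing your protein is responsible. A scrambled sequence controls for delivery and hairpin expression, but doesn't share your shRNA's unintended targets. Suppressing another priming factor could give exactly this pattern, and would do so reproducibly in every culture.

Your next step should be a rescue with an shRNA-resistant version of the protein, recording scrambled, knockdown and rescue groups side by side in sister cultures with the same blinded protocol. Confirm that the protein is depleted by the hairpin and restored to roughly normal levels in inhibitory terminals, since the relevant neurons are those contacting your patched cell. I'm fairly confident the pool reduction would be real, and recovery of the first-pulse charge would justify attributing it to your protein.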